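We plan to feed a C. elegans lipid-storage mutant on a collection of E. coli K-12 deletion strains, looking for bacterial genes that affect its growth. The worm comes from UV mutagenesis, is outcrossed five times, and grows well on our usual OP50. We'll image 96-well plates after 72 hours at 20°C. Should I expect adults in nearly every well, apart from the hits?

You are carrying a stock with a long genetic history into surroundings where it hasn't been characterised. Stocks accumulate changes besides the one on the tube, and their effects get charged to the experiment. Virologists meet this when a mutant and its repaired control, both correct at the target gene, differ at many other sites that can alter growth.

For you, the extra changes would be survivors of the mutagenesis, which crossing on OP50 gave you no way to see. You may get your adults. But you could also get larvae almost everywhere, blame lipid storage, and chase bacteria that merely relieve an unrelated defect.

The known example is a background mutation in the copper importer chca-1. It is almost invisible on OP50, a B strain, but on the K-12 strain HT115, without any RNAi, worms need about 95 hours to reach mid-L4. The delay extends to at least one other K-12 strain, though your worm and collection need their own test. Time several outcrossed lines, wild type and an independent CRISPR null on OP50, pure HT115 and the collection's parent strain, for at least five days. Bleach the eggs, as 1% OP50 can hide the problem. Choose a line that tracks the independent null, and then fix your imaging time.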